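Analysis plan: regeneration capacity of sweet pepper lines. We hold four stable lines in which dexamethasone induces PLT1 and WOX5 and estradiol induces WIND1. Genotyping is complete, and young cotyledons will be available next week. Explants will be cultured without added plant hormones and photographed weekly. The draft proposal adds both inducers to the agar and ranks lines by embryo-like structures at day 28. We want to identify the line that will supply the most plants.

The endpoints will be cotyledonary embryos and rooted plants per starting explant. Early counts could reward failure: in tomato, dexamethasone throughout the medium produces abundant globular structures that arrest. Delivery from a bead gives fewer embryos, but these can become plants, and beads also work in pepper with WIND1 co-induced.

We will drop 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. Beads will equilibrate for over an hour in liquid Murashige and Skoog medium (vitamins, 20 g/l sucrose, 0.5 g/l MES, pH 5.8), then in that medium with 10 µM dexamethasone. Each cotyledon will lie on dexamethasone-free agar with a bead on its upper surface. WIND1 will be co-induced with 1 µM estradiol. Two hours of loading and one bead per explant are starting guesses.

We will look for embryos at two to four weeks, move cotyledonary ones to inducer-free medium, and rank lines by rooted plants at week eleven. Because the evidence for beads is qualitative, each line will also have solvent-only beads and a few explants on dexamethasone agar.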